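Does "purified" mean ready to measure? Peptides from immune cells can leave a routine desalting cartridge still mixed with detergents and polymers. These probably suppress their signal in a mass spectrometer, and a different cleanup can reveal more of them.

Similarly, concentrated, desalted diatom medium can test negative for a sugar polymer that it contains. Other retained polymers possibly inhibit the detecting enzymes until chromatography separates them. Each routine preparation apparently keeps something harmful.

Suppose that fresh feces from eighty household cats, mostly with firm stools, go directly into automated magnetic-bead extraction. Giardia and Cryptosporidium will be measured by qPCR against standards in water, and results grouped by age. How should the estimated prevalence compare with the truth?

Once more, a complex sample gets a generic cleanup, whose leftovers can weaken detection.

| Part | Peptides | Diatoms | Cats |
|---|---|---|---|
| Cleanup | Cartridge | Concentration, desalting | Beads |
| Suspected leftover | Detergent | Other polymers | Fecal compounds |
| Step impaired | Ionization | Digestion | Amplification |

Expect an underestimate. Almost all direct extracts can be inhibited, whatever the stool consistency.

The remedy is particular to feces. Before lysis, mix 100 mg with 1 mL of 2:1 chloroform:methanol, in resistant tubes under a hood. Spin, dry the solids at 40°C and extract. Expect three to four cycles less delay, and check with split positives that target isn't lost. Roughly half may remain strongly inhibited, so spike extracts with control DNA and dilute or repurify those delayed by over a cycle before calling them negative.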